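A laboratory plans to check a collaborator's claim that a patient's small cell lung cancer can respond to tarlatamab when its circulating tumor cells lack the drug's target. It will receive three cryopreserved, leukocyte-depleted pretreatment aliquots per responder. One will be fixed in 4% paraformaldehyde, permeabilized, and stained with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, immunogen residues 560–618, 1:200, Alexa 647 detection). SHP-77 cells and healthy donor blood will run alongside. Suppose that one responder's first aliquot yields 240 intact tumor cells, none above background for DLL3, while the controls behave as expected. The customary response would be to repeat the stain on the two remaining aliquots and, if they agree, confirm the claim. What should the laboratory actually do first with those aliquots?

Repeating the stain would mainly address sampling and a failed run, so consider how much doubt those leave. Zero among 240 puts the positive fraction below about 1.25% with 95% confidence. Two similar aliquots would lower that to about 0.4%, which hardly changes the claim. A failed reagent is unlikely with SHP-77 staining properly, and the drug cannot be masking anything in pretreatment samples.

That bound, though, only counts cells this antibody can see. DLL3 is 618 residues long, with its membrane span near residue 500, so residues 560 to 618 lie in the cytoplasmic tail. Tarlatamab binds the extracellular portion. A splice variant or truncation that altered the tail while keeping the membrane anchor could leave the drug's target in place and erase your signal. It would have to dominate in nearly every cell, but a clonal tumor could manage that, and SHP-77 says nothing about this patient's protein. I have no evidence that it has happened, but both repeats would come out negative if it had.

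Abundance leaves a similar gap. T cell engagers can work at roughly hundreds to thousands of molecules per cell, which ordinary immunofluorescence can miss. A positive cell line does not show that your detection limit reaches that low. Repeating the same stain would consume the remaining material without resolving either doubt.

So I would first thaw one aliquot and stain it live and unpermeabilized with a bright, validated antibody to the DLL3 extracellular domain, ideally one that competes with tarlatamab, then fix and stain for cytokeratin and CD45. Establish its detection limit beforehand on similarly frozen cells with low and absent DLL3, and keep the third aliquot frozen for transcript analysis if the stains disagree. Surface staining would undercut the claim for this patient, while a sensitive negative would support it for the circulating cells, though not for the tumor deposits. I am confident this is the better first use, whichever result it gives.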